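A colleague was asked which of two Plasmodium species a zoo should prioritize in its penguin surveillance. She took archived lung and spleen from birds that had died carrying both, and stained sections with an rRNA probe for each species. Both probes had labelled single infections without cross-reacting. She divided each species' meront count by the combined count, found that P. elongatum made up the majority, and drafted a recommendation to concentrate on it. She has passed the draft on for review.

The recommendation should wait for one more stain. A probe can pass those controls and still miss meronts in co-infected tissue. Missed meronts vanish from her denominator, so the apparent leader may simply be the better-detected species.

She should recut every block, placing a genus-probe section between the two species sections and adding a fourth for haematoxylin and eosin. Losses are inconsistent, so checking a few birds is insufficient. In matching regions, excluding blood stages, she should measure meront densities for P. elongatum (A), the other species (B) and the genus (G). Repeated genus sections will show the sampling variation.

Where A + B matches G within that variation, her percentages stand. A clear excess suggests cross-hybridization or weak genus staining. Where the sum falls short, she should report 1 − (A + B)/G as unassigned and give the P. elongatum share as A/G to 1 − B/G. These unvalidated bounds assume equal genus detection and no third species. Tissue burden supports her priority only if the lower bound clearly exceeds half.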